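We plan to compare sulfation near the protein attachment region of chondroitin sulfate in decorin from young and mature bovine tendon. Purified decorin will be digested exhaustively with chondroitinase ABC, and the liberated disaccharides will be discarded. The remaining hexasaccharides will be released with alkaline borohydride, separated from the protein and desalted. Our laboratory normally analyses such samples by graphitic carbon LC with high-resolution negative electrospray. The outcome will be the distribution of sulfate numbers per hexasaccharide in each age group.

Sulfated sugars shed sulfate far more readily under collisional activation than during gentle electrospray, so the intact ion is the best place to count it. When trimmed chains remain on peptides that need identifying, this allows a single positive-mode run to serve both purposes, and adding negative scans usually wastes time. Here, borohydride treatment releases the sugars and the protein is removed. There is no peptide to identify or to assist protonation, so we will use our normal negative-mode procedure.

1. We will prepare both age groups together, randomize their injection order, and include blanks and a repeatedly injected pooled sample.

2. We will tune for gentle ionization with a pure sulfated oligosaccharide standard, minimizing any desulfated signal at its retention time.

3. We will convert each deprotonated ion to its neutral monoisotopic mass using M = z × (m/z + 1.0073), where z is the magnitude of the charge. Sodium adducts will be accounted for separately.

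4. We will calculate the sulfate number as s = (M − 1013.3071)/79.9568. The constant is the mass of the reduced, unsulfated, unsaturated hexasaccharide. A whole-number composition must match within 10 ppm.

5. We will examine fragment spectra to confirm the sugar composition and to look for phosphorylated xylitol. Phosphate adds 79.9663 Da and could otherwise be counted as sulfate.

6. We will overlay chromatograms for successive sulfate numbers and flag any lighter signal that exactly follows a heavier one as a possible source fragment.

7. We will sum the charge states and isomers of each composition and express its area as a fraction of the total. These will be described as relative signals, because ionization efficiency varies with sulfation.

8. We will compare the distributions between ages with the animal as the unit of replication, reporting differences with confidence intervals.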